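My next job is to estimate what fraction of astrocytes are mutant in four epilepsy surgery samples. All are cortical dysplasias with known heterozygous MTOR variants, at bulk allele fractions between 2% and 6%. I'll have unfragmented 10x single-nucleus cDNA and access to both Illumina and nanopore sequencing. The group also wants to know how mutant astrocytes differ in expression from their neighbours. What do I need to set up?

I could match cell barcodes and take a consensus, but in this tissue that can give about two to ten times the mutants that bulk DNA predicts. Before I quote an astrocyte fraction, the overall count has to make sense.

I'll amplify the barcode, UMI and variant site together for nanopore, and sequence the same cDNA pool on Illumina at about 50,000 read pairs per nucleus. My permissive set will need only a barcode match. My strict set will also need every UMI to appear in the Illumina data for MTOR. I'll run each through scMosaicHunter separately, expecting genotypes for only about a fifth of nuclei even in the permissive set.

The step that matters most is comparing both sets, sample by sample, with this:

Expected mutant fraction ≈ 2 × VAF × mean(1 − 0.5^n).

VAF is the bulk allele fraction, n is each genotyped nucleus's UMI count at the site, and I'm assuming equal expression of the alleles. At 4% VAF with one UMI each, I'd expect about 4% mutant calls across all genotyped nuclei. Sampling and capture can move that, so I'm looking for severalfold gaps.

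If both sets fit, I proceed. If either is far too high, I tighten read and UMI support thresholds. An excess only in permissive calls means confirming expression effects with strict calls. An excess in strict calls means remeasuring VAF and running verified variant-free material. If calls are low, I mark reference-only nuclei as uncertain.

I won't tune thresholds to empty the microglial cluster, since labs disagree about whether those cells carry the variant. Any mutant microglia surviving strict calling get a DNA check, ideally in single nuclei, before removal.

Strict calls will be my working basis for deciding whether astrocytes are carriers. If few astrocytes are genotyped, I'll report them as unresolved. If they are carriers, I'll report their called fraction in both sets beside the bulk comparison, then use permissive calls to compare expression among astrocytes.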